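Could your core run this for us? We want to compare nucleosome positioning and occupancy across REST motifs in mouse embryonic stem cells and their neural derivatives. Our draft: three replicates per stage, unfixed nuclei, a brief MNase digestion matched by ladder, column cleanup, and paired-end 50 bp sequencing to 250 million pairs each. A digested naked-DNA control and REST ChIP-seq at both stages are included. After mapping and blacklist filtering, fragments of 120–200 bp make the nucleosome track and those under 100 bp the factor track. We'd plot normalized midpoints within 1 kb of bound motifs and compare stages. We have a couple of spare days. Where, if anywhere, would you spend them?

Matching the ladders deals reasonably with overall digestion, and the naked DNA will show where MNase sequence preference shapes the profile. Nucleosome spacing may change with differentiation, but your size window is broad and midpoints tolerate modest changes in fragment length. Column cleanup can lose the smallest fragments, though it should do so similarly at both stages. Depth and replication look ample.

What concerns me is that the stages also differ in what else sits on these motifs. REST is abundant in stem cells and generally falls during neural differentiation, and it recruits large corepressor complexes. MNase reports protection, whatever provides it. In a brief digest, such an assembly could leave fragments of 120–200 bp, which your analysis would call nucleosomes. Its loss could then look like nucleosome loss, or conceal a nucleosome moving in to replace it. This is only a risk, since labs' findings on such long fragments differ and REST may leave mostly short footprints in unfixed nuclei, but it would fall exactly where you are looking and vary with stage.

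Your controls would not resolve it. Naked DNA carries no proteins, the ladder reflects bulk chromatin, and REST ChIP-seq shows that REST is at a site without telling you whether a protected fragment there contains histones.

I would spend the two days on a native H3 immunoprecipitation from the same kind of digest at both stages. Size-select the 120–200 bp DNA from input and pulldown, then run short qPCR amplicons over a handful of strongly bound motifs, their flanking nucleosomes and a few unbound reference nucleosomes. Comparing recovery relative to input asks whether the fragments over the motif are as likely to carry histone as ordinary nucleosomal fragments are.

If motif fragments are recovered about as well as the references at both stages, we can run your draft unchanged. If they are present in the input but poorly recovered, particularly in stem cells, we should sequence H3-selected material alongside the total digest and build the nucleosome track from that, keeping the total digest for the factor track.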